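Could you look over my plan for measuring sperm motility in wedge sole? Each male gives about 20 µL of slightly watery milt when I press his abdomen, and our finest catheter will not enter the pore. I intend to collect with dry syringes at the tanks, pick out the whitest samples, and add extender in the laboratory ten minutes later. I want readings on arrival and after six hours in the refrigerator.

Dry collection with later dilution would probably leave your sperm in urine for ten minutes, which can activate them early and shorten storage life. Whiteness does not guarantee clean milt.

Instead, fill each syringe to the tip with 80 µL of extender beforehand. Draw every drop directly into it, including any urine, and mix gently. Subtract the preload to get the yield, top up to four volumes of extender, and chill.

This is established only for Senegalese sole, so try both methods on each male, alternating their order, and compare fresh and stored motility.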